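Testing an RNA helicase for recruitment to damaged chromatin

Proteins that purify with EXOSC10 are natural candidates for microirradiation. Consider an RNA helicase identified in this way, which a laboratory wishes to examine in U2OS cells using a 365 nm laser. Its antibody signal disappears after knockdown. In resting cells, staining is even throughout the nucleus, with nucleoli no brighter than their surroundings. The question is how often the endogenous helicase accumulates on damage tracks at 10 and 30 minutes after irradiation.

The even nuclear staining is the detail that settles the protocol. It shows that plenty of helicase is already in the nucleoplasm and that no bright compartment will overwhelm a stripe. Standard sensitization, irradiation and staining are appropriate.

EXOSC10 itself needs different handling because it is concentrated in nucleoli, which makes its stripes easy to overlook. It is first released with 40 nM actinomycin D for one hour, a dose that preferentially inhibits RNA polymerase I while largely sparing the polymerase II transcription its recruitment appears to need. That choice depends on where a protein resides, and purifying with EXOSC10 is no reason to copy it. For this helicase, omit the drug and avoid the DNA intercalation and nucleolar stress it brings.

Proceed as follows.

1. Seed cells on gridded glass-bottom dishes, allowing separate dishes for each time point and an unirradiated control.
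2. Incubate overnight with 10 µM BrdU to sensitize the DNA.
3. Draw a track through each chosen nucleus at fixed laser settings, recording the position and time.
4. Fix at 10 or 30 minutes, and co-stain for the helicase and γH2AX.
5. Image all dishes with the same unsaturated settings. Locate each track by γH2AX, then judge whether the helicase signal exceeds that of the neighbouring nucleoplasm.
6. Divide the helicase-positive tracks by all γH2AX tracks scored and multiply by 100. Use 20–30 cells per preparation in each of three independent experiments.

Interpret the percentages in the usual way. Enrichment along the tracks supports recruitment. Clear γH2AX tracks without enrichment mean that recruitment was not detectable at those times and settings, and there is no reason to blame nucleolar retention.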